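Electrically evoked D2 receptor currents are used to measure how much transmitter dopamine neurons release in a brain slice. However, stimulation also recruits norepinephrine axons that activate those receptors. Disable release from dopamine neurons and some current persists, making the loss look too small. Any readout fed by two sources can stay positive after one is taken away.

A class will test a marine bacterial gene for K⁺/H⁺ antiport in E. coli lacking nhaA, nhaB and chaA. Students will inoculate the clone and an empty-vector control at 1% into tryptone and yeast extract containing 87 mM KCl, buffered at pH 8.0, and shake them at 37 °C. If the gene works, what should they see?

The deletions remove some sources of alkali tolerance, but growth responds to any that remain.

| Brain slice | Culture |
|---|---|
| Receptor current | Growth at pH 8.0 |
| Dopamine neuron release | Cloned antiporter |
| Norepinephrine input | Host tolerance aided by potassium |
| Residual mutant current | Empty-vector growth |

Expect both cultures to grow, with the clone doing better. Added potassium protects the host, probably through its remaining transporters, so students looking for a clear control tube could wrongly report no rescue.

In slices, a drug suppresses the second source. Here the remedy is a particular fact about the medium: tryptone and yeast extract alone supply enough potassium for rescue, but the control fails. Use 10 g and 5 g per litre respectively, with 100 mM HEPES–Tris at pH 8.0 and no added KCl. Raising the pH to 8.5 instead can stop real positives. Read OD600 at 24 hours, when a working clone should be turbid and the control clear.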